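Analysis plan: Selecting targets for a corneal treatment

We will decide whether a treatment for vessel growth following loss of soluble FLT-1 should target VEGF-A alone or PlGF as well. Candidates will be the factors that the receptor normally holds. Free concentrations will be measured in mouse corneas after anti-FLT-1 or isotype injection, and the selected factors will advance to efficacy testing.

PlGF will not be dropped solely because its free level is unchanged. An anti-FLT-1 antibody decreases retained VEGF-A signal on preloaded mouse FLT-1-Fc without decreasing PlGF-2 signal. Whether the remainder is receptor-bound or adsorbed is undetermined, but assuming release could eliminate a relevant target.

Each ligand will first be loaded into replicate receptor-Fc and identically blocked Fc-only wells (2 ng/ml, two hours, room temperature). Antibody or isotype will follow for six hours, bracketing corneal exposure, with ligand maintained. After washing, linear-range readings will be corrected for Fc-only signal. Weak corrected isotype signal will prompt assay repair. ELISA standards must be unaffected by antibody and fall to background with 100 ng/ml FLT-1.

Where tissue-level antibody removes most corrected signal, a corneal rise will advance that ligand. A measurable, unchanged level will lower its priority, as it suggests a small pool or rapid clearance. Undetectable values will require a more sensitive assay.

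Where displacement is weak, we will try receptor depletion, which is unproven for revealing PlGF, or measure complexes. That ligand will meanwhile stay on the candidate list.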